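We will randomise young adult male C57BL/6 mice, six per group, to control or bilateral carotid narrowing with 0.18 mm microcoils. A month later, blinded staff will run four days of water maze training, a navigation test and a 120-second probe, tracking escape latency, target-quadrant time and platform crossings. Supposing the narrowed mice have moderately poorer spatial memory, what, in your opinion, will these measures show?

Your readouts depend on seeing the cues and swimming normally as well as on remembering, so I would first consider whether the coils affect either. Carotid narrowing can reduce retinal perfusion and injure the optic tract, which could mimic poor memory. To dominate the result, though, it would have to stop mice resolving large room cues or slow their swimming appreciably. The 0.18 mm coils preserve flow and are much milder than complete occlusion, and at one month gross visual or motor disability is unlikely in most animals. Swim speed from your tracking and a short visible-platform session after the probe would identify the exceptions.

The length of the probe also matters. Mice that find no platform gradually search elsewhere, so the second minute tends to pull quadrant occupancy toward the chance level of 25%. To erase the difference, controls would have to abandon the target early while the narrowed mice stayed there. More probably, both groups will spread out, and the controls' early advantage will be diluted but retained. Extracting the first 30 and 60 seconds from the same tracks will probably show it most clearly.

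Given the moderate deficit you suppose, I expect the measures to show it in the usual direction. Both groups should begin with similar escape latencies and improve, but the narrowed mice should improve more slowly and take longer on the later training days and in the navigation test. In the probe, they should spend less time in the target quadrant and cross the platform site less often. As a rough illustration, controls might spend 35 to 40% of the time there and narrowed mice around 30%. Crossings will be the noisiest measure because the counts are small, so they may show only a trend even if latency and quadrant time separate the groups.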